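# Keeping prefusion F on RSV particles

## Does untreated virus keep its prefusion F in the refrigerator?

No. In clarified stocks of Vero-grown respiratory syncytial virus (RSV) strain A2, the prefusion share of the fusion protein, F, falls sharply within one day at 4 °C and is almost gone by day three. Stocks can also start with very little, especially after sonication.

The prefusion-specific epitope is lost selectively, so measuring total F hides the problem. Refolding to postfusion F is a possible explanation that hasn't been shown in these stocks. The speed might depend on the crude medium, in which case a better buffer could help.

## How should I prepare virus when I need prefusion antigen?

Infect Vero cells at a multiplicity of 0.1–0.5 and harvest at 60–63 hours. Scrape and clarify cold, without sonicating. Even then, a high-prefusion stock can be hard to obtain. Use unfixed virus that day.

For antigen that must keep, fix fresh virus with about 0.05% formaldehyde at 25 °C for 24 hours. After dialysis into 550 mM sodium chloride, it loses prefusion F more slowly than unfixed virus at both 4 °C and 37 °C. That salt solution and storage at −80 °C are workable, though not proven better than alternatives. Confirm inactivation separately.

Expect a usable window of roughly 0.016–0.18%. Below it, prefusion F still decays, and above it, total F binding can nearly vanish too. These limits rest on a single run and may shift with temperature and time, so let your own titration settle them. The classic preparation (1:4000, 37 °C, 72 hours) retains little prefusion F. Record whether your percentages mean formaldehyde or formalin.

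## How far does this apply?

Behavior in other strains, purified virions and snap-frozen unfixed stocks isn't established. If only total F matters, prefusion loss is no reason to change your routine. Preserving prefusion F does not ensure vaccine safety: with alum, a low dose or waned antibody can still bring enhanced lung disease in rodents.

## How do I tell what my stock needs?

Use a sandwich ELISA, detecting prefusion F with AM22 and total F with motavizumab. The capture antibody must block neither. Titrate samples beside a stabilized prefusion standard. For each detector, multiply the standard concentration giving a chosen linear-range absorbance by the sample's dilution factor at that absorbance. Divide the AM22 result by the motavizumab result.

Measure this ratio at harvest and after one and three refrigerated days. If it starts low, change the harvest. If it falls, use virus fresh or titrate formaldehyde. If it holds, refrigeration suffices for that period. If both signals fall, investigate antigen loss, capture or overfixation. Without the assay, use virus on harvest day or fix it immediately.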